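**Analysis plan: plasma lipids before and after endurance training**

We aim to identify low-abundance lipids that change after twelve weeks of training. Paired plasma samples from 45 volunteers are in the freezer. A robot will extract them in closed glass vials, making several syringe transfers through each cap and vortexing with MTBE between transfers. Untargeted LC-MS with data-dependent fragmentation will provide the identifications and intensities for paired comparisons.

Weak lipids must ionize and be selected for fragmentation before we can compare them. Standard PTFE/silicone septa threaten both steps, because punctures expose silicone to MTBE and release polysiloxanes. Blank subtraction cannot restore missed spectra.

We will therefore extract under backing-free PTFE discs, using a conical side-port needle to prevent coring. Since these do not reseal, vials will wait only briefly, at about 4°C. We anticipate roughly a hundredfold less polysiloxane signal, although additional identifications are not assured. Before thawing samples, we will check pierced, vortexed blanks for the 74.019 Da series.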